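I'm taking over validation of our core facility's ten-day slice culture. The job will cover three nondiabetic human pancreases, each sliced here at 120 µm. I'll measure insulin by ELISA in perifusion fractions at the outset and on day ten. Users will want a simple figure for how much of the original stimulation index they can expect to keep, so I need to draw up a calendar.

I need to be careful about what counts as "original." Newly cut slices score lower than ones rested for a day, so testing straight away would oversell our cultures. I can't say whether that comes from short-lived stress or from leaking insulin raising the basal reading, but the calendar is the same either way. Users should see absolute basal and stimulated insulin next to each index, so both go in the report. I'll slice, culture for 24 hours, take the baseline, and compare day ten with that value donor by donor.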